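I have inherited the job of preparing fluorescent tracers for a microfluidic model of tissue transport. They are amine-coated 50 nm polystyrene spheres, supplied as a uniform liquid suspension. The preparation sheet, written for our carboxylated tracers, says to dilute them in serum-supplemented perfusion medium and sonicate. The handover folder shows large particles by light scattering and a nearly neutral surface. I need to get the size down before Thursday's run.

A size reading reflects handling as well as medium, and sonication can itself clump aminated beads in serum. Near-neutral beads may still start out mostly single if simply vortexed, so I cannot blame charge yet. I will split a fresh dilution, vortex one portion, sonicate the other, and size both at once against blank medium. If only sonication produces large particles, it comes off the sheet. If both portions are bad, I will investigate medium, concentration and stock. Evidence across formulations is thin, and clusters can develop later, so I will mix fresh and recheck after the run.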